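# Checking lines that share a T-DNA insertion

When building multiple mutants from one PCR-homozygous T-DNA stock, people usually assume that every descendant has the same DNA around the insertion. However, one line can carry an adjacent inverted duplication of roughly 140 kb, spanning dozens of genes, that a relative lacks. The evidence is a single case, the Arabidopsis GABI-Kat allele *mdh1.1*. Insertion PCR misses the difference, and a clean sequence from one line does not validate the others.

Routine growth can hide it too. With this allele, related lines with and without the duplication look alike in long days at 120 µmol photons m⁻² s⁻¹. In short days at 60 µmol photons m⁻² s⁻¹, *mdh1.1 me2* plants carrying it are considerably smaller and paler than *mdh1.1 me1 me2* plants lacking it. Under those conditions, the parental stock gives both normal-looking plants and small, yellowish ones, though this rests on visual inspection without counts.

How the lines come to differ isn't established. The stock may contain both versions, with PCR selection fixing either by chance, or the duplication may be lost during breeding. Check the lines you actually compare, even if their founder was validated.

1. Start by growing the parental stock beside wild type under your experimental conditions and scoring plants individually. The screen is informative if distinct classes emerge. For *mdh1.1*, look after 40 days of short days and low light. How reliably appearance identifies carriers isn't established, so continue even if the stock looks uniform.

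2. Sequence each compared line with long reads, assemble the insertion locus, and inspect read depth on both sides. This reveals a duplication that insertion PCR misses, although it does not show what causes the phenotype.

3. Rebuild the key genotype with an independent allele of the shared gene. Judged by eye, double mutants made with *mdh1.2* lack the severe defect. Changing only the *me2* allele retains it. Rebuilding tests whether the phenotype depends on the original stock, but does not identify the hidden lesion, because the rest of the background changes too.

Insertion PCR remains the right tool for following an insertion through crosses and confirming its homozygosity. How often relatives differ structurally in other seed stocks, collections or species isn't established, so do not assume that they match.

If your lines match in flanking structure, carry no extra rearrangement, and give a phenotype that an independent allele reproduces, proceed with the comparison. Otherwise, reselect or rebuild them before attributing the phenotype to the targeted genes.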